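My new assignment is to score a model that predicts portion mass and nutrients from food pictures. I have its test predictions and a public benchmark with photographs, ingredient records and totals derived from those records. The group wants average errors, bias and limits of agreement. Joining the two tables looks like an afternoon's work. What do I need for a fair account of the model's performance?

A rushed table could show an erratic model that tends to underestimate, when the fault lies in a few enormous reference weights. That happens in Nutrition5k, where less than a hundredth of the test dishes can spread the mass, energy and fat limits up to ten times as far apart. Variance grows with the square of an error, so rarity won't protect me. I can't assume every benchmark has these faults, but any summed reference would pass them along.

I'll keep the predictions closed while I look for impossible extremes in each target, peculiar ingredient weights, and sums that disagree with dish mass. Where a photograph or other independent evidence shows a gross error, I'll amend the weight and regenerate all that dish's totals.

Then I'll score identical predictions against both label sets, calculating mean absolute error, bias, and bias ± 1.96 standard deviations of the residuals. Giving both, with a tally of amendments, lets people compare with earlier papers. My verdict will rest on the amended labels.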